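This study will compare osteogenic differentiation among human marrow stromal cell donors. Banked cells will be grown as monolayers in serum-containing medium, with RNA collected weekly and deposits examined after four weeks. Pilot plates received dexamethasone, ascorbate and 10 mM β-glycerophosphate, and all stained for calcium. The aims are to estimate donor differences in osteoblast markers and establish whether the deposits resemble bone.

**Exposure.** We will replace β-glycerophosphate with 3 mM sodium phosphate, diluted 1:100 from a sterile 0.3 M stock at pH 7.4. The pilot supplement releases phosphate largely through alkaline phosphatase, so exposure differs between donors, climbs during differentiation and drops at feeds. Free phosphate itself alters osteoblast markers, which would confound the donor comparison.

**Expression.** Each donor will also have induced wells without added phosphate, to reveal how much expression depends on the supplement. Strong expression will not count as evidence of good mineral.

**Mineral.** Layers will be washed and fixed using Tris-buffered saline, extracted in 1 M hydrochloric acid for 48 hours at 37 °C, and centrifuged. We will report calcium by o-cresolphthalein complexone, phosphate by malachite green, and their molar ratio. Ratios well below 1.63 will be flagged as probable precipitation, even when stains or infrared spectra look convincing. Identifying the phase will require X-ray diffraction.

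**Verification.** Support for this approach is limited and varies between laboratories. We will therefore assay spent medium to confirm steady phosphate before comparing donors.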